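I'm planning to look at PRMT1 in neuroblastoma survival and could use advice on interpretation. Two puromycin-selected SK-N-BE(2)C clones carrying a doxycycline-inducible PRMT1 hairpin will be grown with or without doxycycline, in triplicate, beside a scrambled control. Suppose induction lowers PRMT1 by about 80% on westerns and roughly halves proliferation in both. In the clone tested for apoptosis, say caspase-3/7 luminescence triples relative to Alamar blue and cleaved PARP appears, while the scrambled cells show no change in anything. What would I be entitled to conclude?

Comparing each clone with its uninduced self deals with most clonal differences, and agreement between two clones makes an insertion effect unlikely. Doxycycline can affect mitochondria and growth, but the unchanged scrambled cells, given the same dose, argue against that here.

Your caspase ratio could be inflated if PRMT1 loss lowered Alamar blue reduction per cell. To explain the whole result, though, that would have to fall by about two thirds, and it still wouldn't produce cleaved PARP. The apoptosis reading holds.

The remaining question is off-target silencing. Both clones carry the same hairpin, and the scrambled sequence has a different seed, so neither tests it. Unintended targets would have to account for most of the slowing and death to overturn your interpretation. Some hairpins can do that, but you have substantial depletion of the cell's main arginine methyltransferase, on which proliferating cells commonly depend, and nothing in the results points elsewhere. An on-target effect is the likelier explanation.

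You could conclude that inducing this PRMT1 knockdown roughly halves proliferation in two SK-N-BE(2)C clones and increases apoptosis in the one tested, supporting a role for PRMT1 in this line's growth and survival. State that the evidence comes from one hairpin; a second sequence or a hairpin-resistant rescue would let you firm that up into a claim of requirement. The data wouldn't tell you how much of the growth deficit is death rather than arrest, or whether other neuroblastomas behave alike.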